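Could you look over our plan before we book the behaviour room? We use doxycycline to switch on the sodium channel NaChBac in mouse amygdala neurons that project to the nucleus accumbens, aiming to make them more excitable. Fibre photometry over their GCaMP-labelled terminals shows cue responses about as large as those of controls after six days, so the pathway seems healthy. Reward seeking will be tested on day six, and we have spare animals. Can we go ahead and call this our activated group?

First find out whether these neurons fire on day six. After days of channel expression, calcium signals in axons and dendrites can return to normal in cells that have almost stopped spiking. NaChBac can do this in fly Kenyon cells, probably because its slow depolarisations still open calcium channels and local compensation boosts the influx. It excites some other neurons, so yours need their own test.

1. Give spare mice and channel-free controls the same six days of doxycycline. Make somatic whole-cell recordings from about ten labelled neurons per group, in vivo if feasible.
2. Hold near −60 mV in current clamp. Deliver one-second steps from −40 to +100 pA in 10 pA increments, extending the range until controls fire reliably.
3. Plot spike rate against current. This is the deciding comparison. Count only fast, narrow spikes, inspect the traces, and tally plateaus longer than 100 ms separately. Compare peak rate and input resistance too, since unchanged resistance argues against leaky recordings.
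4. Verify the channel in voltage clamp with steps from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the last 100 ms, and take the inward peak in the first 100 ms. Leak can hide this current, so analyse with and without leaky cells.

If you cannot patch, image cue responses in the cell bodies on day six, for example through an implanted lens. Average ΔF/F over every soma, including silent ones, with no threshold. A reduced response points towards suppression.

Call the group activated if the same current produces more spikes. If it produces fewer, the pathway is suppressed whatever the photometry shows, and you should choose another manipulation and validate it the same way.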